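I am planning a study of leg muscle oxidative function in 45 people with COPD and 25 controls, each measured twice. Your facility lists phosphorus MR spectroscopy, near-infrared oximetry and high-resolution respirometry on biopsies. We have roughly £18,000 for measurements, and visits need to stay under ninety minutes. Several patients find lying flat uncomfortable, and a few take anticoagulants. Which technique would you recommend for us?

I would use near-infrared oximetry, measuring the recovery of muscle oxygen consumption with brief repeated cuff occlusions. The resulting rate constant is an index of oxidative capacity that agrees well with phosphorus spectroscopy and has good repeatability in COPD. Patients can sit semi-reclined, and a visit takes about 45 to 60 minutes.

Your 140 visits allow about £129 each, which should be workable for NIRS, though get a quote that includes analysis. MR typically costs several hundred pounds an hour and usually means lying flat. Biopsies would probably exceed the budget too, and anticoagulants complicate them.

I would run each visit like this:

1. Place the probe on the medial gastrocnemius and measure the overlying fat with ultrasound, even in lean participants. More than about 10 to 15 mm greatly weakens the signal, and thinner layers may still blunt it. The rate constant is fairly insensitive to this, but check for a thickness effect before comparing saturation falls between groups. Use vastus lateralis if the quadriceps is central to your question, accepting a less comfortable cuff.
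2. Fit a rapid inflation cuff above the knee, or high on the thigh for quadriceps, set to about 250 mmHg.
3. After five minutes of rest, occlude until saturation plateaus, usually three to five minutes, then release to establish the individual's range.
4. Once recovered, have them do 10 to 15 seconds of contractions, aiming for about half that range. Deeper desaturation can make oxygen supply limit the result.
5. Apply 15 to 20 occlusions of five to ten seconds over six minutes, closely spaced at first. Correct for blood volume changes and fit an exponential to the slopes.
6. Repeat the exercise and recovery, and average the two rate constants.

Have the study clinician approve cuffing for those on anticoagulants, and exclude recent DVT and significant peripheral arterial disease. Record arterial saturation, and keep probe position and supplemental oxygen the same across visits. Pilot on about five people and reserve 10% of the budget for repeats.

MR is better if you need muscle pH or phosphocreatine, and biopsy if you need individual respiratory pathways. Either would suit a small, separately funded subgroup.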